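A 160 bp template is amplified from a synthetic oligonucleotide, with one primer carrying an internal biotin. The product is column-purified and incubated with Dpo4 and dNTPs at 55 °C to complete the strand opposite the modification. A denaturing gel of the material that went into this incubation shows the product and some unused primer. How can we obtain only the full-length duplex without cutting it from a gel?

Start with the fates of a leftover primer. Exonuclease I can destroy it at 37 °C, provided it is single-stranded. But cooling also stabilizes short matches between primers, which Dpo4, still active, can extend into resistant duplexes. Treating these as competing routes gives, roughly:

Fraction becoming dimer = extension rate / (extension rate + digestion rate).

Neither rate is known, so digestion cannot be assumed to dominate. Extension, however, requires primers, polymerase and dNTPs. Direct digestion is therefore reasonable only when primers are undetectable by sensitive denaturing PAGE. Here they are visible, so the other ingredients must go first. Dpo4 withstands brief heating, which leaves physical removal.

1. Column-purify immediately after the 55 °C incubation.
2. Add ThermoPol buffer to 1X and 0.5 µl Thermolabile Exonuclease I per 100 µl.
3. Incubate for 4 minutes at 37 °C.
4. Keep on ice until the block reaches 80 °C, then heat for 1 minute.
5. Column-purify, washing twice, into 10 mM Tris-HCl, pH 8.0.

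Experimental support is only qualitative, so look for new short products on native and denaturing gels of undigested and digested samples.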